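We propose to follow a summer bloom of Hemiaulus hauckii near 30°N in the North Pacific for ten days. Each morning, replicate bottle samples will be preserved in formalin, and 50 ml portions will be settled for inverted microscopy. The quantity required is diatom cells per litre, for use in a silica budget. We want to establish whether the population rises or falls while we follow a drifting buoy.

We will count the settled diatoms directly under transmitted light.

Surveys of this species can go wrong when they score its symbiont. Informal observations show that the symbiont can fluoresce red and be invisible on filters, leaving occupied hosts apparently empty even when other species display orange trichomes. A claim of absence would require gently crushing live cells on glass and searching for trichomes with heterocysts, whatever their colour.

Our endpoint is the number of host cells. These are recognised by their silica walls, and each counts once whether or not it holds a symbiont. Hidden trichomes therefore cannot alter the result, and crushing is unnecessary.

We will scan the whole chamber floor, count every cell in each chain, and tally empty frustules separately. Each count will be divided by 0.050 litres and corrected for dilution by the preservative. Daily means will be plotted with the spread among replicate bottles. We will make no statement about occupancy, and will judge the bloom's rise or decline from these ordinary cell counts.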